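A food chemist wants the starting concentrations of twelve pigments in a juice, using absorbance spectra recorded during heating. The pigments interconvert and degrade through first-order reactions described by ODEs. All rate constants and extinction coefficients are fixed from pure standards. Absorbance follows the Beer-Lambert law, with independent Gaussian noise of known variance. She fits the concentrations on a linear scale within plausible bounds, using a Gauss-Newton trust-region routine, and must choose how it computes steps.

**1. What is the usual approach, and when does it fall short?**

The usual approach is to minimize the local quadratic model exactly over the whole trust region. Its weakness appears in poorly identifiable nonlinear ODE fits, where Gauss-Newton, BFGS or SR1 only approximates the Hessian. Exact steps then tend to produce fewer successful starts per gradient evaluation than steps confined to the gradient–Newton plane, probably because they are more sensitive to faulty curvature. The evidence is mixed, so for such fits you should compare the two from matching starts.

**2. Does that weakness affect the pigment fit?**

It does not, because only starting concentrations are unknown. With fixed first-order kinetics, later concentrations are linear in those unknowns, and so are the absorbances. The predictions are Aθ for a constant matrix A. For data y and inverse variances W, the objective is ½(Aθ − y)ᵀW(Aθ − y). Its true Hessian is AᵀWA, which is precisely the Gauss-Newton matrix. The quadratic model contains no approximation, so she should use the exact solver.

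**3. How should she carry out and check the fit?**

She first builds each column of A by simulating the spectra from one unit of one pigment. She computes B = AᵀWA once and picks a start inside the bounds.

At each iteration, she calculates g = AᵀW(Aθ − y) and lets the routine minimize gᵀs + ½sᵀBs over all twelve dimensions, respecting the radius and bounds. She accepts the step, lets the radius grow if it limited that step, and repeats until the projected gradient is negligible.

Finally, she verifies that actual decreases match this quadratic's predictions to numerical precision. The problem is convex, so another start should reach the same objective value. She also checks the residuals and the singular values of A, since pigments with similar spectra and kinetics may remain hard to distinguish.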